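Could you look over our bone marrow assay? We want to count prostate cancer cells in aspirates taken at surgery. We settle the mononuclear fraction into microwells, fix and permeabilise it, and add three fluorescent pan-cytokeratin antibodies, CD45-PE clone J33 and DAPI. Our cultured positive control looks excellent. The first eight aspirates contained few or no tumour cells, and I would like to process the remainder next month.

Reporting those aspirates now could label marrow as clear when it contains tumour cells with little cytokeratin. Dye-conjugated primaries may reveal only a tenth of such cells. Pooling three broadens isoform coverage without ensuring enough light, and a bright control conceals the shortfall.

Switch to two layers, so that several fluorescent antibodies gather on each primary. Apply unlabelled CK3-6H5, AE1 and AE3, initially at 5 µg/mL, for 30 minutes with Fc block. After three washes, give 20 minutes in Alexa Fluor 488 anti-mouse IgG1 at 10 µg/mL, with DAPI and CD45-PE clone 5B1, then wash three more times. J33 must go because it shares the primaries' IgG1 subclass and would attract the secondary to leukocytes. Clone 5B1 is IgG2a.

Support for this approach comes from cultured cells in blood, so test it in marrow. Spike your faintest prostate line into tumour-free material and stain matched portions both ways. Judge background from unspiked marrow and a portion without cytokeratin primaries. Cells with no cytokeratin will remain invisible.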